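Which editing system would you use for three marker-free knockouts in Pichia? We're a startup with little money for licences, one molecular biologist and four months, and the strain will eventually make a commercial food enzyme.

I'd use MAD7 on a curable episomal plasmid, with marker-free deletion donors. It works in Pichia and has been offered on much friendlier commercial terms than Cas9 or Cas12a. Get the current terms for production strains in writing first, because royalty-free use doesn't guarantee freedom from other patents. Check your host and vectors too, since kit materials often carry research-only restrictions.

1. In month one, order human-codon MAD7 with a C-terminal nuclear localisation signal from Pichia's own Set7 protein, since the usual SV40 signal or Pichia codon optimisation can leave it barely editing. The best pairing can vary, so check yours against GUT1 by scoring poor growth on glycerol, ideally comparing two coding sequences with each signal. Build three ribozyme-flanked guides per gene, using TTTV PAMs. Make donors by joining roughly 1 kb flanks, so that no foreign DNA remains.

2. In months two and three, delete the genes sequentially, allowing two to three weeks each. Electroporate about 500 ng plasmid with 1 µg donor, recover for three hours and select on 100 µg/ml nourseothricin. Screen 24 colonies with primers outside the arms, then cure the plasmid with two or three drug-free passages. Freeze every intermediate.

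3. In month four, compare growth and enzyme yield in two or three clones, and sequence their genomes alongside the parent. Evidence that the plasmid and resistance gene are gone will support your GRAS or EFSA dossier.

The main technical obstacle is Pichia's preference for end joining, which can make clean deletions a minority. Screen more colonies or accept an early, sequence-confirmed frameshift before deleting KU70, which improves targeting but costs fitness and may need restoring.

If the MAD7 terms are unclear or unaffordable, use classical pop-in/pop-out replacement with a counterselectable marker such as mazF. It needs no editing nuclease and can be scarless, but allow about a month per gene and more screening. I'd also switch to it if you have no edits by week seven, reusing the same flanks. Cre/lox recycling is dependable if scars are acceptable, although multiple lox sites can recombine. Cas9 has the best-developed Pichia tools and edits more reliably across targets, but I'd choose it only with an affordable commercial licence in hand.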